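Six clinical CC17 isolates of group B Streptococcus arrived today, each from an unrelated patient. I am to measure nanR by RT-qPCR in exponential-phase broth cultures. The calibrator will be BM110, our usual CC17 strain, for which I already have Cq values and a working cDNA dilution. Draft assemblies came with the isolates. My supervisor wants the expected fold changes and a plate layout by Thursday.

First I must check whether BM110 is typical of its lineage, and for nanR it is not. About 90% of CC17 isolates carry SagCOH1II, a restriction-modification system that destroys incoming DNA and raises nanR transcription by methylating a site just upstream. BM110 lacks it, so it transforms easily and expresses nanR like a deletion mutant. Predicting ratios near one from clonality would therefore be wrong.

Since 6 × 0.9 = 5.4, my prediction is that five or six isolates will exceed BM110, with any noncarrier similarly low.

I will search the assemblies for intact copies of the genes, then digest genomic DNA with an enzyme blocked by this methylation. Carrier DNA should resist cutting.

Knowing the direction does not settle my dilutions, so I will first run a cDNA series on one carrier and BM110. Both then go on every plate, and I will compare normalized expression by carriage, with isolates as replicates. Evidence from natural CC17 noncarriers is thin, so if one reads high, I will look for another cause.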